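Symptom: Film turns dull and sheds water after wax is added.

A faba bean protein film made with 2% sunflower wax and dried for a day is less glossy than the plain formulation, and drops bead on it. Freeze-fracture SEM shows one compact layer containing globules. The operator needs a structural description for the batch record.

Possible cause: Some wax has moved to the faces. Fracture images emphasize relief and may show no boundary between waxy and protein-rich material. Dullness and beading are only clues, since roughness and lipid chemistry influence both.

Main check: Repeat the batch with wax prestained with Sudan III, keeping drying unchanged. View sections by differential interference contrast at about 200×. Look along both margins for strongly dyed bands, and use the plain formulation to discount optical fringes.

Confirmation: Examine several areas of each face by SEM at 1000–2500× for porous or irregular deposits. Also hold spare dyed emulsion at the drying temperature for at least a day and watch for colored cream. Even if it rises, inspect the film's underside, which may hold substantial wax.

What to record: Enter "partly stratified with some dispersed wax" when bands and globules coexist. Enter "dispersed" when staining extends through the film and surface findings match. This cause rests on limited qualitative evidence, so confirm it before changing the recipe.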